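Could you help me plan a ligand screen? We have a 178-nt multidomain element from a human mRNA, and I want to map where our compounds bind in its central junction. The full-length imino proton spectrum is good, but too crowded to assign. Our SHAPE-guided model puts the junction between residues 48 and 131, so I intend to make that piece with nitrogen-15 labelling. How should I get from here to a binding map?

Settle the ends before labelling, or you may map binding to a misfolded junction. SHAPE models can overlook an essential terminal nucleotide.

Trim both ends in 10-nt steps, comparing each imino spectrum with full length under identical conditions. New peaks or lost core peaks count as failure. Continue past failures with asymmetric cuts, because removing a mispairing leftover strand can restore the fold. Wherever neighbouring constructs differ, move one end a nucleotide at a time, then shorten the other. Such sensitivity is thinly documented, so let your spectra decide. Label the shortest match after confirming it by imino NOESY.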